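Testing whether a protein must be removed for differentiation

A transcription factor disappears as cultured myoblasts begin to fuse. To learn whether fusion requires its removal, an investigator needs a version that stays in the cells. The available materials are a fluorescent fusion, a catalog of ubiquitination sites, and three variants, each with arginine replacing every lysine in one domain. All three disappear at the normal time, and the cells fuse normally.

These variants cannot answer the biological question, because none keeps the factor present. Nor do they show that a persistent version is unobtainable. A protective substitution can be cancelled by others made alongside it, so the useful mutation may already lie within a failed variant. The frequency and mechanism of this effect are unsettled, and smaller mutants provide the direct check.

Build the reagent by choosing the best-supported ubiquitination sites from all three domains. Replace each separately, and make one small combination with minimal change to any fold. Measure abundance against wild type in undifferentiated cells. Disappearance is particularly weak evidence when a variant starts low, although a normal starting level does not rule out cancellation.

Next, score the proportion of stage-matched cells retaining fluorescence in independent lines. Divide a persistent combination into its suspected site and the remainder, and keep the smallest change that works consistently. Verify nuclear localization and use photobleaching recovery to check for tighter chromatin binding.

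Only then induce the variant and measure fusion, using wild type at a comparable starting level as the control.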